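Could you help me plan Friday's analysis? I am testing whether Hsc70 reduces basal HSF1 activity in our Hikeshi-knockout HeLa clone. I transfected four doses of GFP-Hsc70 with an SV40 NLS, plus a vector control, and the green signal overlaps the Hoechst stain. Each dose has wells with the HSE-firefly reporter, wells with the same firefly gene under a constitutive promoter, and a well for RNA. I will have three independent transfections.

Go ahead with a standard dose-response analysis. Added Hsc70 can misleadingly brighten this reporter when it is stuck in the cytoplasm with luciferase for lack of Hikeshi. Yours has its own import signal and is visibly nuclear, so that concern does not apply.

Subtract background, divide HSE light by constitutive light at each dose, and express the ratios relative to the vector control. Plot them against dose, treating each independent transfection as one replicate. Run HSPA1A qPCR on the RNA. If light and transcript both decline, report repression.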